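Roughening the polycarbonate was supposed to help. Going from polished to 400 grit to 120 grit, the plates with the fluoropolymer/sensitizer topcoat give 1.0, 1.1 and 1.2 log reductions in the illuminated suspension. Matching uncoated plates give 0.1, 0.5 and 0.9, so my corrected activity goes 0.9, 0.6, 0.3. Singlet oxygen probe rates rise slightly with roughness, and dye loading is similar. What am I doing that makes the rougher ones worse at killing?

Probably nothing: the decline most likely comes from your correction. Rough bare polycarbonate traps more cells, while the fluoropolymer probably suppresses that adhesion, so you subtract a growing loss that the coated plates may not have.

1. Run coated plates in the dark at each roughness, and subtract those values instead.
2. Rinse the plates, bath sonicate them in buffer with 0.05% Tween 80, and count the released cells. More live cells from rougher bare plates would confirm adhesion.

If dark losses are small, your activity is about 1.0 to 1.2 log, consistent with the probe, though that rise could be noise. If they match the bare plates, the grooves may really be sheltering cells or putting dye beyond their reach, and I would stay with polished.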